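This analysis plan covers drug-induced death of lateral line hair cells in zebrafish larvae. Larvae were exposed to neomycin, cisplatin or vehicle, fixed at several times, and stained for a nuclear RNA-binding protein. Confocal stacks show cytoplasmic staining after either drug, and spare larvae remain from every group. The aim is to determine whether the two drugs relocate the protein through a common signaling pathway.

Selective and nonspecific nuclear release can look identical, and each drug may cause a different kind. We will therefore co-stain a soluble nuclear paralog of similar size in every group, including times before rupture. For both proteins, we will divide background-subtracted cytoplasmic intensity by whole-cell intensity and judge shifts against variation among vehicle replicates. Each drug will be interpreted separately. Movement of both proteins will be reported as not specific to the target. Movement of the target alone will count as selective relative to the paralog and will justify pathway experiments.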